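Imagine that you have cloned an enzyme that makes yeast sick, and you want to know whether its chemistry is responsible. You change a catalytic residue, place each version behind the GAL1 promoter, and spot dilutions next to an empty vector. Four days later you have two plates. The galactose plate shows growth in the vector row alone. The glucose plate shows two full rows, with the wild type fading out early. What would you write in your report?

Many of you would write that the mutation made no difference. That answer assumes that glucose means no protein and that a mutant has no activity. Neither assumption is safe. The promoter leaks, and each enzyme molecule can work through many targets. Induction then raises expression by orders of magnitude, which can make up for a badly damaged active site. Once growth has stopped, a plate cannot register any further harm.

So label your plates "low dose" and "high dose", and draw your conclusion from the one where the mutant grows and the wild type struggles. Here that is glucose, and it points toward catalysis. Count the dilution steps between the rows. With fivefold dilutions, a gap of two steps means about 25-fold.

You have now given up your loading control, so match the culture densities and repeat with independent transformants. Show that the mutant protein is made, too.

This explanation rests on limited evidence, and abundant protein might be harmful in itself. To test it, add a second active-site mutation and see whether growth returns on galactose at similar protein levels.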